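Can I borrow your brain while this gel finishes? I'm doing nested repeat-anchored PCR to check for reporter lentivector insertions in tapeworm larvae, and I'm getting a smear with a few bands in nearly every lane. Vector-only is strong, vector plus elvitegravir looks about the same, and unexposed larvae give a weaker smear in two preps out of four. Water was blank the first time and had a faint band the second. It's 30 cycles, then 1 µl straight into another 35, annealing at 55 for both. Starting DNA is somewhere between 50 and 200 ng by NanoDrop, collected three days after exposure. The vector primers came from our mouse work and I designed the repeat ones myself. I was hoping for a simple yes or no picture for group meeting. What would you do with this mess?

I wouldn't call this gel either way. It looks mostly like nonspecific amplification, which 65 cycles at 55°C with repeat primers can easily produce, even from unexposed larvae. The water band could be primer dimer if it's tiny, but otherwise suggests carryover. The elvitegravir lane tells you little until the background is gone.

I'd rerun a few existing samples like this:

- Start with fresh reagents and primer dilutions, set up away from PCR products, and carry water blanks through both rounds.

- Use the same input throughout, around 20 to 50 ng by Qubit, since NanoDrop also counts RNA.

- Cut round one to about 20 cycles, dilute it 1:100, and put 1 µl into 25 more. Use a hot-start enzyme and try annealing from 58 to 66°C.

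- Check the vector primers against the tapeworm and host genomes. The first-round primer must read out of the vector, and your repeat primers should face out of the repeat.

- Run round one with each primer alone. A smear with just the repeat primer means amplification between repeats, so lower its concentration or redesign it.

- Include unexposed DNA spiked with vector plasmid, to show what you get without integration.

Real insertions sit at varying distances from repeats, so even a true positive can smear. Clone and sequence products that appear only in exposed larvae with both primers, and look for the LTR end joined directly to tapeworm sequence. If unexposed lanes still smear after one round of optimisation, switch to linker-mediated PCR. Once the assay is clean, revisit elvitegravir with a dose range, since it may not get into larvae well.

For group meeting, run a single 30 to 35 cycle PCR for the reporter beside a tapeworm reference gene. That gives you a simple picture of whether vector DNA is present, as long as you say it could include leftover plasmid and that integration is still being tested.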